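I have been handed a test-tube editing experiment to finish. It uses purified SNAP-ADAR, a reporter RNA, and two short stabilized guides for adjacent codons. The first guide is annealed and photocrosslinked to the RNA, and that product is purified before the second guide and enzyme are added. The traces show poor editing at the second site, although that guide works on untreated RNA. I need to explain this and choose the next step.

My first thought is that one guide blocks the other. That reading can mislead with ordinary short guides in cells, which seem to move on after editing and free the shared sequence. But my first guide is covalently attached, so it cannot leave, and it covers most of the second guide's site. Straightforward obstruction is the sensible explanation. I will edit the second site first, remove that guide, and only then anneal and crosslink the other. I will compare G/(A+G) between the two orders, including RNA irradiated without a guide to check for light damage.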